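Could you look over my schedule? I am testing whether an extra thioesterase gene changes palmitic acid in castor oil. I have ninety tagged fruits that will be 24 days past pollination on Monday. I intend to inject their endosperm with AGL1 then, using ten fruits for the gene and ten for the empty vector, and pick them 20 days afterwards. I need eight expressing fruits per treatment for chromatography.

Push Monday's injections back sixteen days, to day 40. At 24 days, you can expect practically every injected seed to abort before picking, whereas 40-day seeds are hardier and making oil at their fastest. Cultivars vary, so first check that a spare has oily endosperm that is not drying.

Keep the optical density at 0.2 and vent each seed with a second puncture. Even then, count on only about 40% surviving. You need 8/0.4 = 20 fruits per treatment if every survivor expresses, so inject forty each in case only half do.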